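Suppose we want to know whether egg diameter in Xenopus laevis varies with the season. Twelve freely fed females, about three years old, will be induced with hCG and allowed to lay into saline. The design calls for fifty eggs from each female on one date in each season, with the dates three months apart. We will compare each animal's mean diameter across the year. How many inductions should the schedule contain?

Each data point arises from one female's ovulation on one seasonal date, from which fifty eggs are measured. The required number of clutches is therefore 12 × 4 = 48, and an ordinary clutch far exceeds fifty eggs.

Where supply limits an experiment, a second hCG dose on day seven gives a comparable clutch, nearly doubling output per cycle at the cost of a higher, passing corticosterone peak. Here that clutch would fall outside the sampling dates and contribute nothing. Schedule 48 inductions, one per female per season, with the usual rest between them.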